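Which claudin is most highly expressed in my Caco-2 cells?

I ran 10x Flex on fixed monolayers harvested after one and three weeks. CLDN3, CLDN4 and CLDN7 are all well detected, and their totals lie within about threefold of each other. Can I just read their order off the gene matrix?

Inspect the individual probe means before ranking anything. One Flex probe can outcount another for the same gene a hundredfold, so totals partly reflect how many probes work.

Take called cells from the raw probe matrix, pool both harvests, and include zeros in the means. Keep probes reaching at least a fifth of their gene's top mean. For each cell, divide their summed counts by the number kept, then normalize. This heuristic isn't proven to be more accurate, so compare it with your original order and treat any claudins that swap places as unresolved.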